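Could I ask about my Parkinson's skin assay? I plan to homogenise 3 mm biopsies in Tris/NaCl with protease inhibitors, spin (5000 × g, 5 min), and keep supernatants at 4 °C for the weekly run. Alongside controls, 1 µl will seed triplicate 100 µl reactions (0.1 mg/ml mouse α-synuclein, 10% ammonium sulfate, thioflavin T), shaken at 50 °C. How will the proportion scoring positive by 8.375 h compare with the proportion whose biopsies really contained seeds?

I start with where confidence in seed stability comes from. Seed amplification grew up largely on brain homogenate and cerebrospinal fluid. Diseased brain holds so much aggregate that it can lose most of it and still seed promptly, while spinal fluid is comparatively clean and usually banked frozen. Does skin supernatant have either advantage?

I don't think it does. Its seeds come from sparse nerve fibres, some will be discarded with the collagen-rich pellet, and only 1 µl of the remainder enters each well. That leaves little margin.

Those few seeds then wait up to a week in a crude extract. Fibril cores are tough, which argues for survival, but seeding requires accessible ends on particles that stay suspended. Inhibitors are incomplete and some decay in water, while clumping and adsorption to the tube continue at 4 °C. How much loss would matter? With a fixed deadline, a sample that would have crossed at seven hours needs only about a 20% delay to become negative. A severalfold loss of active seed could plausibly do that. Fresh or concentrated positive controls would still pass, and spontaneous positives are unlikely to compensate if unseeded wells stay flat.

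So I expect the proportion positive by 8.375 h to be lower than the proportion that really contained seeds, with weak and longer-stored samples missed most often. I would freeze biopsies or single-use supernatant aliquots promptly at −80 °C and thaw them on the run day. Measuring the shortfall requires splitting positive homogenates and comparing frozen aliquots with ones refrigerated for one, three and seven days.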